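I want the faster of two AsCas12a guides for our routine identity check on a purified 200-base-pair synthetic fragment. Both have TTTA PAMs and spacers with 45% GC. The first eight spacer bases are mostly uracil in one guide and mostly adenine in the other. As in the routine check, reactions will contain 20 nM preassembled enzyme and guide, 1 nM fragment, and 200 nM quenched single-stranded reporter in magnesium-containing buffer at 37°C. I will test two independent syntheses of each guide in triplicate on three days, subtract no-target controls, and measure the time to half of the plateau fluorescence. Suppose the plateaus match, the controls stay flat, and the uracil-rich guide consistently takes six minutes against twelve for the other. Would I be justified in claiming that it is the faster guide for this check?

Time to half plateau can mislead when two reactions finish at different heights, because one that stalls early reaches its own halfway point sooner. Here the plateaus match, so both guides are being timed to the same fluorescence. They also use the same reporter, which removes differences in dye brightness or reporter sequence from the comparison.

Something other than target-activated Cas12a could cut that reporter, such as a nuclease contaminating one guide preparation. It would also act without the fragment, however, and the no-target controls stay flat. A poor synthesis or an error in concentration could make one guide seem slow, but it is unlikely to do so equally in two independent preparations. The twentyfold excess of complex over target gives some further protection against small differences in amount. Mixing delays and temperature drift might shift individual curves, but they are poor explanations for a six-minute gap that recurs in triplicate on three days.

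Why the guides differ is much less clear. The first eight bases cover the seed, where pairing with the target begins, so their composition could matter. Yet the guides also recognise different sequences and may fold, load or activate the enzyme differently. Matching the PAM and GC content does not isolate uracil as the cause, and two guides cannot establish a design rule. Does that uncertainty affect my choice? Any of those mechanisms would operate in the routine check too, because I have tested its actual fragment, concentrations, buffer and temperature. The time until fluorescence appears is itself the property I want to shorten, whichever molecular step sets it.

The difference is large and reproducible, and I see no remaining explanation that would make it disappear in routine use. I am justified in claiming, with high confidence, that the uracil-rich guide is faster for this check, reaching half plateau in about six minutes against twelve. I will use that guide without further testing.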